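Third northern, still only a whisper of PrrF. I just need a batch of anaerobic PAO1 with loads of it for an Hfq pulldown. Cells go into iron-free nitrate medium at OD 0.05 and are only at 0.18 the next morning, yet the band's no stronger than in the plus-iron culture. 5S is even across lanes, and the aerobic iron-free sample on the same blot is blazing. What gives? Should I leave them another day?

I wouldn't leave them another day. On nitrate, omitting iron can stall P. aeruginosa while barely inducing PrrF, probably because nitrate respiration needs so much iron that deprived cells can't respond. Your 5S and aerobic control clear the blot.

Instead, add calprotectin, which binds Fe(II) but permits growth, to metal-replete medium with 5 µM Fe(II) and 1 mM calcium for tight binding. This may not hold in every setup, so pilot 0, 10 and 20 µM heterodimer. Inoculate iron-replete cells at OD 0.05, harvest at about 8 hours and blot beside your aerobic sample. Scale up the lowest dose giving strong PrrF while viable counts still rise, chilling the bottles before opening them. Calprotectin also binds zinc, manganese and nickel, so other RNAs may shift.

Check the plus-iron culture's OD too. If it also stalls near 0.18, something else limits growth, probably too little nitrate or accumulating nitrite. Use 50 to 100 mM nitrate, ample carbon and good buffering near pH 7.2, and test spent medium with a nitrite strip.

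Without calprotectin, grow anaerobically with just a few micromolar iron to OD 0.3 to 0.5, then add degassed 2,2'-dipyridyl, which binds Fe(II) but may not act the same way. Pilot 0.25, 0.5 and 1 mM, sampling at 30 and 60 minutes.

Pre-starving aerobically and shifting at high density into anaerobic nitrate medium for two or three hours is a last resort, since most of that PrrF will probably predate the shift.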